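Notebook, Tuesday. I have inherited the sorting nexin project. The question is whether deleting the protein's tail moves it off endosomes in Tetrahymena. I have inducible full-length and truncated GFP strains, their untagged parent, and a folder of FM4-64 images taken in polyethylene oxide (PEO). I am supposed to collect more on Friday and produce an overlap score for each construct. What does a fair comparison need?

Some of the FM4-64 in immobilized Tetrahymena can sit in apparent multivesicular phagosomes, which grow more frequent as a mount ages, especially in PEO. If they lack my protein and hold a fraction f of the dye, the dye's score is multiplied by 1 − f. Imaging the truncation on older slides could therefore fake a targeting defect. Bodies that carry GFP or autofluoresce could instead inflate overlap. These are predictions from a qualitative observation, so I need my own checks.

I'll induce just enough to see a pattern and reduce food vacuole autofluorescence with two hours in 0.2% yeast extract plus 0.003% iron EDTA. Then I'll label for five minutes with 5 µM FM4-64, pellet, resuspend, and mix 1:1 with 6% PEO (900 kDa) right before mounting.

My first slide will be for learning to tell phagosome-sized bodies with vesicles inside from ordinary food vacuoles and posterior endosome clusters. I'll settle my rejection rule there and note when affected cells become common. Later slides get imaged early and replaced before that age.

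Cell selection matters most. With GFP hidden, I'll focus from top to bottom in the dye channel and accept only cells with few or none of the bodies, however healthy the rest look. Masking is a poor substitute because other trafficking might be upset too. I'll record every rejection and each cell's time since mounting. The inherited images count only if I can screen them equally well.

I'll acquire both colors simultaneously in single confocal planes and threshold each separately for bright structures. Each channel's score is its summed intensity where the masks intersect, divided by its summed intensity within its own mask.

Finally, I'll plot scores and rejection rates against mount age. If scores drift, I'll compare fresh and old mounts at equal times after labeling. I'll also compare rejections across all three strains, since bodies present from the outset in just one could be a phenotype to report.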